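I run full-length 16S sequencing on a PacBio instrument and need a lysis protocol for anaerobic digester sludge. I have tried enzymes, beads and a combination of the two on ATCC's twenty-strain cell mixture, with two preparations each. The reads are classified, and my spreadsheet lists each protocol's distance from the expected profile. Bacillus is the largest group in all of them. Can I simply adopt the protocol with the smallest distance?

A cell mock's profile reflects the particular product as well as the extraction. Yours can give around a third Bacillus instead of roughly 6%, even with sound protocols, so those distances may mostly measure that quirk.

Repeat the duplicate extractions with an independently manufactured whole-cell community alongside it, and compare each genus with its copy-number-adjusted expectation. Should every protocol recover the newcomer yet grossly inflate ATCC's Bacillus, choose using the newcomer and report ATCC separately. The evidence comes from limited short-read work, so check the excess by qPCR or with another lot.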